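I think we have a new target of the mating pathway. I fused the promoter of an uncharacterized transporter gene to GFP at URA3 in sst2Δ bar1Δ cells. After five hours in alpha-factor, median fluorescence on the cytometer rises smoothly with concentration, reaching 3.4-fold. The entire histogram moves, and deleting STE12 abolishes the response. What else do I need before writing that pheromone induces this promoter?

You need to see what a constitutive promoter does in those cells. Pheromone can lift GFP per cell about three- to fourfold in a sensitized background without specific regulation. That general effect also tracks dose, moves whole histograms and disappears without Ste12, so everything you describe fits either explanation.

1. Integrate PGK1-GFP and TDH3-GFP at URA3 in the same parent. Run them and the GFP-free parent beside your fusion at each concentration.
2. Keep shmoos inside your gates, and subtract the equally treated parent's fluorescence to get F.
3. Divide F by linear side scatter, then compare treated with untreated. The constitutive strains should give about one. Otherwise, scatter has not captured the effect.
4. Cross-check by dividing your raw fold change by theirs, carrying replicate error from both.

A corrected value near one means no detectable specific regulation, while a clearly higher one merits an mRNA measurement. Report raw and corrected numbers. For now, say that fluorescence rose 3.4-fold in a Ste12-dependent manner, and that this does not separate promoter regulation from a general increase in reporter.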